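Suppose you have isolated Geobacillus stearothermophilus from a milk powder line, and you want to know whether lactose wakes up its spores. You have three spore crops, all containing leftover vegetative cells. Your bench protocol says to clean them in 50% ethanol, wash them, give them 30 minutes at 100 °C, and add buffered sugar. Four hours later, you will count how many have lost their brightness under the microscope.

Cross out either the ethanol or the boiling. Each activates these spores by itself, but ethanol followed by that much heat leaves about 5% germination at best, even if you wash in between. You would blame the lactose for something your preparation did.

So take one route. Give the spores an hour in 50% ethanol at 25 °C and four water washes, or clean them with water, heat at 100 °C for 30 minutes, and chill on ice. Water alone won't activate them. Use crops sporulated for four days at 55 °C, because week-old spores can lose their lactose response.

The evidence covers few strains, so check yours. Divide each crop into untreated, ethanol, heat and ethanol-then-heat portions. Incubate at 55 °C with lactose, with 100 mM glucose, and without sugar. At zero and four hours, score 100–150 spores by phase contrast, calling dark and grey ones germinated. Judge lactose from the singly treated portions. And if spores stay bright, plate them on rich agar before you call them dead.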